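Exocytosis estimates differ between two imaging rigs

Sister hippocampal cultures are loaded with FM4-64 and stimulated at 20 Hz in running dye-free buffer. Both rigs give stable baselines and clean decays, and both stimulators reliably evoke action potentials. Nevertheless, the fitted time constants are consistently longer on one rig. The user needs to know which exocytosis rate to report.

Both rates may be too low. Buffer flow cannot ensure that FM4-64 leaves fused membrane before retrieval, and chambers may clear it unequally.

Repeat the measurements with roughly 1 mM Captisol or Advasep-7 in the wash, baseline and stimulation buffers. The scavenger must be present while vesicles fuse, so rinsing with it beforehand is insufficient.

This remedy has a mixed record across laboratories. Verify it on each rig by substituting FM2-10, which dissociates much faster, with scavenger still present. Report rates only when that substitution no longer speeds destaining.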